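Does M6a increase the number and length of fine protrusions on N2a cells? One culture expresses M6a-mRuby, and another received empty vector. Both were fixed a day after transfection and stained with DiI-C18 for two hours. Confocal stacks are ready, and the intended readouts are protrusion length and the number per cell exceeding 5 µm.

Trace mRuby, using an mRuby-tagged, non-tubulating surface protein as the control. To see why, write observed length as L × f × c, where L is live length, f is the fraction surviving fixation, and c is the fraction of that remainder labeled.

DiI can lower c selectively in thin induced tubules, shortening them and pushing some below 5 µm despite identical staining. Tracing the tag avoids this dye loss, while NBD-C6-sphingomyelin can reduce it.

Neither changes f. Therefore, compare mRuby counts and lengths live and fixed in both groups, and measure live if either falls.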